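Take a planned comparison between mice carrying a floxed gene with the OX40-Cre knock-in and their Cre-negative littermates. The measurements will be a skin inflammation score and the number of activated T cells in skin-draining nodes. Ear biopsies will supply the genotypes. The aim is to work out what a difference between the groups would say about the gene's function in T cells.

Reading the whole difference as a T cell effect would assign to one cell type the consequences of deletion everywhere Cre has acted. The proper procedure follows from how each measurement arises.

Begin with the deletion. It is permanent and passes to daughter cells, so it records past Cre activity. OX40-Cre recombines a Rosa26 reporter in healthy epidermis and hair follicles, including after maternal transmission, and recombined skin can stain negative for OX40. The target gene may thus be missing from keratinocytes as well as T cells.

Next consider the readouts. Skin inflammation depends on both populations, and a draining node responds to the skin it serves. With floxed IKK2, deletion outside T cells drives lesions, and even wild-type T cells accumulate in an activated state in the draining nodes. T cell activation therefore does not locate the defect.

An ear biopsy also mixes cell types. A deleted band could come from epidermis or from an inherited deletion, so the cells must be separated. Sort keratinocytes, T cells and B cells from healthy carriers and Cre-negative littermates. Use calibrated quantitative PCR to obtain deleted copies, D, and intact copies, I, and calculate D/(D + I) for each population. One inherited deleted copy gives about one half even in B cells. Deletion there, or in Cre-negative mice, suggests a germline event.

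If deletion is confined to keratinocytes and T cells, the two change together in every mutant, and adding animals cannot separate their effects. Their genotypes must be varied independently. The first thing to try is mutant marrow into irradiated Cre-negative hosts, with control marrow and the reciprocal transfer of wild-type marrow into mutants. A phenotype that follows the host points to host cells. One that follows the donor implicates marrow-derived cells, of which T cells are only one kind.

Measure the deleted fractions first, and retain the intact comparison if non-T cells in both skin and node are unrecombined.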